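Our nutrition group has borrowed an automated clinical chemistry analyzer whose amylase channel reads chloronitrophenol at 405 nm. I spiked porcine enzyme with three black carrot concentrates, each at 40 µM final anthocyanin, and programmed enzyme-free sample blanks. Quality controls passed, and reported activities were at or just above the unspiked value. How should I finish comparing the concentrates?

Confirm those readings by single-injection calorimetry before ranking anything. Black carrot material can boost apparent chloronitrophenol formation enough to cover real inhibition, and your programmed blanks cannot remove that bias.

At 37 °C, deliver enzyme to about 5 nM into 1 mM substrate, alone or with 40 or 100 µM anthocyanin. Record until power returns to baseline. Look for reduced starting power and a later finish, with comparable total heat. This masking may not occur everywhere, as labs disagree, so check the 40 µM runs against your analyzer. If only they show inhibition, use their order.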